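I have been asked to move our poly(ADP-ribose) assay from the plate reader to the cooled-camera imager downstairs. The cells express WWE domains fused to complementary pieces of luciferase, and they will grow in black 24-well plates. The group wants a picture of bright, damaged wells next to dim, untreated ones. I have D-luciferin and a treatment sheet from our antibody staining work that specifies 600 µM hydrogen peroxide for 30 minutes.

A camera collects light from the same enzyme as the plate reader, so I still have to choose a dose that suits the enzyme. The useful span at half an hour is only about 12.5 to 50 µM peroxide. Beyond it, emission is suppressed, and 600 µM might leave my damaged wells looking no brighter than their neighbors even with polymer present. A longer camera exposure would not restore the contrast.

Changing plates also changes cell number and medium volume, and I cannot assume that a limit from one cell line will transfer exactly. I will lay out vehicle and a doubling series from roughly 3 to 200 µM, with replicate plates. I will duplicate the layout with the R163A WWE variant, which cannot bind the polymer.

After treatment, I will switch to medium with 150 µg/mL D-luciferin and image four minutes later. For each line, I need mean light from treated wells divided by that from vehicle wells. Fading in both lines will flag interference. The picture should use a dose where the sensor is still gaining brightness and the variant stays level.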